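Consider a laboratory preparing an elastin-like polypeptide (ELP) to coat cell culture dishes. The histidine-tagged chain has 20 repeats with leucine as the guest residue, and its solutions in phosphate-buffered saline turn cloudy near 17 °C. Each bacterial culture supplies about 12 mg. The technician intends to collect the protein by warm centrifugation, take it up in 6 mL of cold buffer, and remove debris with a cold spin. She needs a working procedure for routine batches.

A clouding temperature measured on heating does not tell you where an ELP will dissolve on cooling. The gap is called hysteresis: assembly temperature minus disassembly temperature. For short, hydrophobic chains it can reach 15–20 °C, even when longer versions redissolve readily. This coating protein could therefore remain aggregated down to about freezing. After gentle mixing alone, the cold spin would remove it with the debris, especially at the intended 2 mg/mL.

In the following procedure, steps 2 and 4 matter most.

1. Lyse in 8 M urea and purify by metal affinity, which can reduce the work to one thermal cycle.
2. Warm only until the protein aggregates, spin promptly, and chill the pellet immediately. For this chain, time on the bench counts as heating.
3. Resuspend in ice-cold buffer, staying below 0.4 mg/mL throughout cycling where practical. Allow over 2.5 mL per milligram, or more than 30 mL here. Dilution alone may not undo precipitation.
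4. Bath sonicate on ice before the cold spin. Begin with 30 minutes and replace the ice as it melts. Pellets may take longer.
5. Examine an unspun aliquot by dynamic light scattering at 5 °C in a prechilled cuvette. Free chains measure below about 10 nm, and aggregates measure hundreds of nanometers or more. Because debris also scatters, assess crude material by spinning a small sample and comparing supernatant and pellet on a gel.
6. If product is still insoluble, add cold buffer and sonicate again before spinning the batch.
7. Sonicate concentrated stocks on ice after thawing, since they may already contain aggregates.

These figures are starting points from one family of tagged constructs, without quantified yields, and results in other laboratories are mixed. Confirm recovery on a small portion of your own material, particularly before exceeding 1 mg/mL.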